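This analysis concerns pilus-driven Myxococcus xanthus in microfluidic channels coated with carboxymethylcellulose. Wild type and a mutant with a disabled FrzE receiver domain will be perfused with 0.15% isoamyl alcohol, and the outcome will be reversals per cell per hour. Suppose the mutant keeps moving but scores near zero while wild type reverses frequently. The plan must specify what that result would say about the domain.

That result alone will not be used to assign a function. This mutant lacks a brake and reverses more than wild type under weak stimulation, yet stops under strong stimulation, thereby resembling a strain without an activator.

Parallel channels will carry mutant, wild type and a pathway null at zero, about 0.04%, 0.075% and 0.15% alcohol, with motility verified in each. Rates will be compared dose by dose. If the mutant starts above wild type and falls below it, we will report an inhibitory role at low input and a collapse of switching at high input.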